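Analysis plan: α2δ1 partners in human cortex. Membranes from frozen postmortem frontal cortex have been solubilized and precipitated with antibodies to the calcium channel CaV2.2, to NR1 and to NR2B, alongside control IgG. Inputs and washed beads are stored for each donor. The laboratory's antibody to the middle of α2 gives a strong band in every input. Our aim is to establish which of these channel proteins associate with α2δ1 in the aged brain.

**Primary outcome.** A bait will count as associated when antibodies to both the α2 N terminus and δ1 give signals reproducibly above control IgG. The existing antibody will be supplementary. Its input band does not establish that it recognizes the pool attached to each channel, so using it alone could create false selectivity. "No detectable association" will require good bait capture and three negative probes. Other patterns will remain unresolved.

**Measurement.** Every reduced eluate will supply one blot per antibody, with input and IgG controls. Gradient gels and 0.2 µm PVDF will retain both chains, and secondaries will be chosen to avoid IgG interference.

**Recognition check.** We will calculate internal signal divided by N-terminal signal from unsaturated images. Where this ratio differs between baits, samples will be rerun at matched N-terminal signal to exclude unequal sensitivity.

**Exploratory analysis.** Support for partner-dependent recognition is sparse and may not extend to human tissue. We will compare PNGase F and mock digests with both α2 antibodies. Only restored internal signal will be taken as support for masking by sugars.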